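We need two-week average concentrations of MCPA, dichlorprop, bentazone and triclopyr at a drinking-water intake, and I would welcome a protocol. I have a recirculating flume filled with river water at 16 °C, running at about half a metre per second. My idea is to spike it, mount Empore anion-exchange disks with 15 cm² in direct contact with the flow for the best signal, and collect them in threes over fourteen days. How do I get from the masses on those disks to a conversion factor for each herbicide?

Your mounting puts the whole second week at risk. In such a flow, unprotected disks can start to lose their structure after about seven days, until simply handling and processing them is difficult. Extract cleanup will not rescue them. Save that arrangement for yes-or-no screening lasting one to four days. The cause is unknown and the timing may differ in your water, so expose spares before relying on anything longer.

1. Cover the disks with 0.2 µm polyethersulfone membranes, both in the flume and at the intake. Give the membranes a night in methanol and a rinse first. Uptake will be slower, but expect little lag.
2. Before assembly, pass acetone, methanol, water, 1 M sodium hydroxide and water through each disk. Do not let it dry.
3. Establish recovery from spiked, dried disks using 10 mL of 9:1 ethyl acetate/acetic acid. Drive off the acetic acid completely before methylating. Recovery may be poor if you add targets with pKa near 2.
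4. Run the series with several collections in the first six days. Refresh the water before the cleared volume reaches about 10% of the total, measuring concentrations before and after.
5. Describe each herbicide's accumulated mass with M(t) = M∞(1 − exp(−kt)) and work out its half-time, ln(2)/k.
6. Regress mass against days up to that time, then divide the slope by the mean flume concentration. This is your factor, Rs. Expect something around a twentieth to a tenth of a litre daily.
7. At the intake, use C = M/(Rs × t). Write down how each disk looks and compare replicates.

Do not promise a single two-week exposure yet. Half-times can be as little as six days even with the cover. Accept a longer window only when the extra points scarcely change the slope. Otherwise, use consecutive shorter exposures and average them by duration, since overrunning makes the water look cleaner than it is.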